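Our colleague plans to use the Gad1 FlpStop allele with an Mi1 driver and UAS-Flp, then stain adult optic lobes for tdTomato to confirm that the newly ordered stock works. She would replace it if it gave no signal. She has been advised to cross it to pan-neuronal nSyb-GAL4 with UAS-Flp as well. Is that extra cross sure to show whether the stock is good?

Without it, she is likely to throw away working flies. This Gad1 allele leaves cholinergic Mi1 neurons dark despite GAL4 and Flp, whereas ChAT and Rdl alleles label most of them.

Yes, the extra cross works for this allele, which labels many neurons under a pan-neuronal driver. She should stain adults 5–7 days after eclosion, alongside flies lacking Flp. Red neurons with a dark control show that her stock can invert and express its reporter. The cross has not been compared with other ways of checking, and it settles the matter only when it gives a signal. If the whole brain is dark, she should examine the cassette by PCR before replacing anything.

It will not tell her whether the cassette inverts in Mi1. For that pairing, she should add an independent UAS-GFP, count red among green cells in several brains, and run the ChAT allele to test her driver, Flp and staining. If both controls label while Mi1 stays dark, she should keep the stock and check inversion directly before interpreting any Mi1 phenotype.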